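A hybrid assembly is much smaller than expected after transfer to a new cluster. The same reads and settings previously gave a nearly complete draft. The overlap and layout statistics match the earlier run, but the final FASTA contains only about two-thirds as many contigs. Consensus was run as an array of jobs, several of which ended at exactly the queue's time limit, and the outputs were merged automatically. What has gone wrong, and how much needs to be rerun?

The consensus jobs that hit the time limit were almost certainly killed before finishing, and the merge collected whatever output existed. You only need to rerun those jobs, the merge and anything downstream, such as polishing. The matching overlap and layout results can be kept.

- Back up the layout and consensus directories before restarting, in case the workflow cleans them up.
- Check every task's status. On Slurm, use sacct -j JOBID --format=JobID,State,Elapsed,MaxRSS and look for TIMEOUT, as well as memory failures or cancellations.
- Compare contig IDs in the layout with those in the final FASTA. The missing ones should belong to the killed tasks. If some belong to successful tasks, check the merge's file list.
- Move aside the failed tasks' partial outputs and completion markers, since a truncated file can be mistaken for a finished one.
- Resubmit those indices with two to three times the wall time, or split them into smaller batches if the limit is fixed. Check that each gets as many cores as it has threads, because a mismatch could explain the slowdown.

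Merge into a fresh file and confirm that contig count, total length and BUSCO are close to the earlier draft's. To prevent a repeat, make the merge depend on every task succeeding (afterok in Slurm) and have it stop if expected contigs are missing.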